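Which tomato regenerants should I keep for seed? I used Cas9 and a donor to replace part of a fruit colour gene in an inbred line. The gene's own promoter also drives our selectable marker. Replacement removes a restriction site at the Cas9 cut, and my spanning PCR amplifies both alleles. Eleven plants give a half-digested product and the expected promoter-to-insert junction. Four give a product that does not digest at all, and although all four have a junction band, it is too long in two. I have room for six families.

Keep all four plants whose product does not digest, including the two with long junctions, provided your parental control cuts completely. Losing both sites probably marks strong, early cutting, which favours heritable replacement. One allele may be replaced while the other is mutated by end joining. A long junction can be true targeting with end joining on that side.

Give the last two places to half-digested plants. They look like perfect heterozygotes, but your donor carries the target's promoter, so it can recombine with itself, build that junction and integrate elsewhere. The uncut half may simply be an indel, or changes in cells that never make gametes.

Self each plant and genotype about twelve seedlings. Look for offspring that keep the junction but lack the original allele, and sequence their spanning product to confirm that it is entirely donor-derived. Then check both ends by DNA blot and long-range PCR.

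This ranking has little evidence behind it, and end joining alone can destroy both sites, so let the seedlings decide.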